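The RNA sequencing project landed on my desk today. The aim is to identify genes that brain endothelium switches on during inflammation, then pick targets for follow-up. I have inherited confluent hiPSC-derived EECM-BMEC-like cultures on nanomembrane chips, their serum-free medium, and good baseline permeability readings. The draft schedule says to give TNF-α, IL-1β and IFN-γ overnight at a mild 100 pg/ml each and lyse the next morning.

I cannot assume that dose is mild here. These cells can be lost at 50 to 100 pg/ml, and most barriers fail around 25, so I could end up sequencing injured survivors.

I'll try 0, 1, 10, 25, 50 and 100 pg/ml each overnight, checking whole live membranes for holes before anything else. Then I'll choose a dose that raises ICAM-1 while preserving nuclear counts and keeping dye leakage low. Around 10 pg/ml is likely, although that figure reflects only one cell line. Library preparation waits until coverage is confirmed.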